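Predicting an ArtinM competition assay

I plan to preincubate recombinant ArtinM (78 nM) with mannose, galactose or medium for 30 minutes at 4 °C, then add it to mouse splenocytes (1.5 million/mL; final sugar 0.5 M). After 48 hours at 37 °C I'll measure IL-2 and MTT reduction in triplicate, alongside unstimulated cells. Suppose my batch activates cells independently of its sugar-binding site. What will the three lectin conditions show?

If activation doesn't need the sugar-binding site, my first expectation is three equally strong responses, since mannose has nothing relevant to block and galactose is the noncompeting control. But suppose I ended up with a wrong answer while unstimulated cells stayed quiet and lectin alone worked well. What would those controls have missed? Neither contains sugar, so neither tells me whether the cells can tolerate it.

The final concentration is 0.5 M. That adds roughly 500 mOsm to medium of about 300, giving around 800 mOsm for two days. Lymphocytes can cope with an extra few tens of milliosmoles, but at nearly three times normal osmolarity they shrink, shut down protein synthesis and largely die. This is very likely here, and galactose imposes the same load as mannose. Both IL-2 production and MTT reduction need functioning cells, so the two readouts would fall together and seem to confirm each other.

Mannose can also disturb glycolysis as mannose-6-phosphate accumulates. I'd expect the osmotic damage to swamp that here, but any extra suppression by mannose could look like specific competition. Galactose is my warning: if it also abolishes the response, I cannot credit the loss to the binding site.

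So I expect lectin in medium to give strong IL-2 and increased MTT reduction, while both sugar conditions give little or no IL-2 and MTT at or probably below the unstimulated level. A batch that depended on its binding site would look the same, so this design cannot distinguish them. I would reduce the sugars to roughly 10–50 mM, or preferably use the higher-affinity mannotriose at around a millimolar or less. I'd also test each sugar alone and with anti-CD3/CD28, checking viability. With a tolerated competitor shown to block lectin binding, a site-independent batch should give three similar responses.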